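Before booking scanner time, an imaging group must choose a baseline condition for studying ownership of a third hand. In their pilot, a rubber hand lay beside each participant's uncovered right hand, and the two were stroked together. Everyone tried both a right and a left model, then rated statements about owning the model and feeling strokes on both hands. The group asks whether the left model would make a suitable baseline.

A questionnaire total could lead the group to discard a useful baseline. When the real hand is visible, a wrong-sided model can weaken ownership while touch on both hands stays strong, so summing the statements blurs the contrast.

Average only the ownership statements for each person and model, and compare models with a paired t-test. Choose the baseline on that difference and its confidence interval. High touch ratings do not disqualify it. Evidence for their persistence is limited, so inspect them separately before deciding what the imaging contrast represents.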